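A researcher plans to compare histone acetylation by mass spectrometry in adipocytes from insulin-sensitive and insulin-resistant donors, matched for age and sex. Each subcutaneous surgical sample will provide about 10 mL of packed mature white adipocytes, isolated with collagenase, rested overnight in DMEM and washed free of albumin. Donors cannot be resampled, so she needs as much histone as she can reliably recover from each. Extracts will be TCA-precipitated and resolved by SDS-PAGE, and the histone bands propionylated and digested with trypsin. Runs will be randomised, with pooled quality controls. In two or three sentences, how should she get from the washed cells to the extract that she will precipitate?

The usual route is to lyse the cells, pellet and wash the nuclei, and extract them with acid, so the question is whether that suits this material. A mature white adipocyte is almost entirely one lipid droplet, with its nucleus flattened against the edge. Ten millilitres therefore holds only some tens of millions of nuclei at best. After homogenisation, the fat rises and can carry trapped nuclei into the discarded layer, while each wash takes more from a small pellet. Such losses could also vary with cell size, which often differs with insulin resistance.

Acetylation can also change during preparation. Lysis dilutes acetyl-CoA while deacetylases keep working, so marks may be lost throughout a nuclear isolation unless inhibitors hold them. Putting intact cells straight into acid stops these enzymes almost immediately. The overnight rest may soften differences present in the donors, but it applies to both groups and does not favour either extraction.

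The strongest argument for isolating nuclei is purity, since whole cells contribute other acid-soluble proteins. Here, however, there is little cytoplasm, the albumin has been washed away, and SDS-PAGE will remove most remaining contaminants before digestion. Lipid carryover could spoil the TCA pellet, but triglyceride does not dissolve in aqueous acid and separates on centrifugation, leaving the highly charged histones below. Neither concern justifies risking irreplaceable nuclei, so direct extraction is very likely to give the better and more consistent recovery.

She should remove the wash medium, homogenise the intact cells directly in an equal volume of cold 0.2 M sulfuric acid, and rotate at 4 °C for a fixed period of about four hours. She should then centrifuge cold and collect the aqueous layer from between the floating fat and the pellet, piercing the tube wall to avoid drawing it through the fat. After a second spin at about 16,000 g for ten minutes, the clear aqueous phase is the extract to precipitate with TCA.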